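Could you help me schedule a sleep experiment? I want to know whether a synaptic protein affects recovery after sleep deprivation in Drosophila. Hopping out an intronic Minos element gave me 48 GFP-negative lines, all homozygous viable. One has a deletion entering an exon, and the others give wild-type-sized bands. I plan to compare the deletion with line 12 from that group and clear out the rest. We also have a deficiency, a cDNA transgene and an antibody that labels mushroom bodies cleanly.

Keep all 48 until you have stained them. Line 12 could lack protein even with the element gone and every exon intact, since your PCR misses tiny or distant changes. You would then compare two mutants and might conclude that the gene has no role in sleep.

First confirm that staining disappears in a known null or homozygous deficiency embryos. Then stain homozygotes from every line beside positive and null controls. Using unsaturated images, subtract background from mushroom body intensity to get S, and calculate (S_line − S_null)/(S_positive − S_null).

Cross lines that repeatedly fall below the positive controls' range to your deficiency. Score staining and sleep against the corresponding heterozygotes, and test cDNA rescue. Next, sequence noncomplementing lines across the whole gene, including introns, against the parental chromosome and a verified precise excision.

This precaution rests on one characterized allele, so you may find nothing extra. Book the deprivation experiment once your control shows normal protein and baseline sleep, and include a second mutant allele if you recover one.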